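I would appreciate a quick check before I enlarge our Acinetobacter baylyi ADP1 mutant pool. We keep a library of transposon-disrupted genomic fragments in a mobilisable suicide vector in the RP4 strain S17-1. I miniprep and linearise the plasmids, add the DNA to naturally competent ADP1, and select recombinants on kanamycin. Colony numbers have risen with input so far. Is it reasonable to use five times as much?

Yes, go ahead. Raising input is risky when it means adding live RP4 donors, because a vector without entry exclusion leaves recipients open to repeated, sometimes lethal mating. Delivering trbK guards against that. Your cells take up naked DNA and never encounter S17-1, so the gene would offer them nothing.

Try your current DNA amount alongside twofold and fivefold more, with equal cell numbers and a tube without DNA. Use the smallest amount that gives the top colony count. If uptake saturates, set up additional transformations and combine them.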